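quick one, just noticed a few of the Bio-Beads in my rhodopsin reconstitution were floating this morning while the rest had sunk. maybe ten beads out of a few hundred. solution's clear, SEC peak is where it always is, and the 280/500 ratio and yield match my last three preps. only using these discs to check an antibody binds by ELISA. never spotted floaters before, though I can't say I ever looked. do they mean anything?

No, a few floaters are harmless. Bio-Beads are porous, hydrophobic polystyrene, and some trap air or dry slightly during handling. Ten out of a few hundred makes little difference to detergent removal, and your clear solution and normal SEC peak, 280/500 ratio and yield all say the prep worked. Go ahead with the ELISA, leaving Tween out of the buffers so the discs stay intact.

Next time, keep the washed beads under water until you need them and pour off any floaters before weighing.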